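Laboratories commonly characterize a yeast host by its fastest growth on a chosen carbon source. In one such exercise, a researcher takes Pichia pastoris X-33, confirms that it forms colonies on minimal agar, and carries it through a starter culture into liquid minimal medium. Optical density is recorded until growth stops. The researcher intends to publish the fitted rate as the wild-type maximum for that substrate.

1. What would be wrong with publishing this rate as it stands?

It would probably understate the maximum, and it would describe a mutant. Colonies on minimal agar show that a strain can grow there, but they do not show that it grows at full speed. X-33 makes histidine poorly because of a C557G substitution in His4, and this can hold it back regardless of the substrate. Its catalogue label also hides over 70 other mutations passed down from the auxotroph GS115.

2. What should be changed before the experiment is repeated?

The wild-type figure should come from Y-11430 (CBS7435), the ancestor that was never mutagenized. Any maximum quoted for X-33 should come from cells given filter-sterilized L-histidine in the starter and again in the main culture.

One litre of a suitable glucose medium holds 40 mg of histidine, 5 g of glucose, 0.4 mg of biotin and 13.4 g of amino-acid-free yeast nitrogen base with ammonium sulfate, buffered to pH 6.0 with 100 mM potassium phosphate. Denser cultures need more histidine. To estimate the demand in mg/L, multiply the expected dry biomass in g/L by 10–15, taking biomass as about half the glucose supplied. These are approximate values for yeasts in general.

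3. What shows that the new value can be trusted?

The test is that extra histidine no longer speeds growth. Prepare replicate cultures with none, the planned amount and twice that amount, ideally for both strains. Measure OD each hour so that lag can be excluded, and find µ from the linear region of ln(OD) plotted against time. If the larger amount gives a higher µ, increase the dose and repeat.

Express the penalty for omission as 1 − µ(without)/µ(with), since its magnitude is too poorly known to assume. Expect little change in Y-11430. If X-33 still trails it with ample histidine, its other mutations are a likely reason. Finally, publish the strain name and histidine concentration beside every rate.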